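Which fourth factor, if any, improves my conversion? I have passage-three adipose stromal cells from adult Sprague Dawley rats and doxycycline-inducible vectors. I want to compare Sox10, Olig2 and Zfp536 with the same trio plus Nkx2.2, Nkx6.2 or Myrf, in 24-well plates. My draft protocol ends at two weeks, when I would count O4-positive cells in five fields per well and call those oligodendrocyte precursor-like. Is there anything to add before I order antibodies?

Order an antibody to myelin-associated glycoprotein (MAG), and extend the experiment. Sox10 is enough to make these cells multiply and turn O4-positive while staying flat and vacuolated, so your count could be high in every condition without much real conversion. Two weeks may also miss a good cocktail, because the earliest converted cells show up in weeks three to four.

MAG sounds like a late marker, but it arrives early in this system and your starting cells lack it. They already have detectable MBP, MOG, CNPase and O1, which makes those poor substitutes.

Here is how I would run it.

1. Add empty-vector and Sox10-only wells in the same medium, and drop any ranking marker that either expresses widely.
2. Maintain doxycycline in serum-free medium containing EGF, bFGF and PDGF-AA.
3. Fix one plate at week four and another at week six with 4% paraformaldehyde for ten minutes.
4. Label MAG and nuclei, with permeabilization if your antibody calls for it. Keep O4 as a secondary stain in separate, unpermeabilized wells.
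5. Define MAG positivity against the empty vector. A converted cell must also have a small soma and branching processes.
6. Scan entire wells, since five fields could miss the few early colonies.
7. Rank by 100 × converted cells / intact nuclei, comparing with Sox10 alone and your trio. Give colony counts and Sox10-positive fractions alongside, because transduced cells can outgrow their neighbors.

For the best cocktail, confirm endogenous Olig2 with untranslated-region primers, connexins 29 and 47, and ensheathment of multiple axons in neuronal coculture. MAG also marks Schwann cells, so check myelin protein zero and periaxin. Then withdraw doxycycline for two weeks to see whether the phenotype holds.

All this rests on one laboratory's qualitative comparisons, and compact myelin remains uncertain. Your sibling wells will show how much O4 overcounts in your hands.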